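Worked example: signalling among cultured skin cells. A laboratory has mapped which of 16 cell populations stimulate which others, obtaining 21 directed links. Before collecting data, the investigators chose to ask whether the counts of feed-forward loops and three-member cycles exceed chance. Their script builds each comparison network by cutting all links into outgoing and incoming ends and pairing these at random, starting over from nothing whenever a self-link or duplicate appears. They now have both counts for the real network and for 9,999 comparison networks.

Most people would begin by seeing where the observed counts fall among the random ones, and here that is the right thing to do.

A single batch can mislead when it comes from edge switching, in which each network is a modification of the last. Successive samples may then be so alike that separate runs give very different significance, and several chains must be compared. This script, however, starts afresh every time and rejects invalid networks entirely. Its draws are independent, and every valid network with the required degrees is equally likely. The batch is worth its full 9,999 samples, so the analysis can proceed without chain diagnostics.

1. Keep the statistic that was chosen. The script records counts, which is what the investigators asked about. Dividing by the number of connected triples would test share, a separate question that can have a different answer.

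2. For each pattern, find b, the number of comparison networks with at least the observed count. Calculate p = (b + 1)/(N + 1), here (b + 1)/10,000. The smallest attainable value is 0.0001. Reading the tail directly matters because small counts are often far from normally distributed, however well they are sampled.

3. Allow for the two tests. For an overall error rate of 0.05, the Bonferroni threshold is 0.025. Also correlate the two counts across the comparison networks to see whether they carry largely the same information.

4. Divide each observed count by its random mean to obtain the fold enrichment.

5. Report the counts, the construction and rejection rule, the number of draws, the fold enrichments and the empirical p-values.

A pattern that passes the threshold can be described as more frequent than expected, given how many signalling links each population sends and receives.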